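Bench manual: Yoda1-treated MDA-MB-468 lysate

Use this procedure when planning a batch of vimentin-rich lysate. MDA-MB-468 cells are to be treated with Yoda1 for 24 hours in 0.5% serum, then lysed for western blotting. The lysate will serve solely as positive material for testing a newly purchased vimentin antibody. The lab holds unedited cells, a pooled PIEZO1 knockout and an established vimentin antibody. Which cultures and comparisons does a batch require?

Use unedited cells, and compare Yoda1 with vehicle. That is enough for this preparation.

Knockout cultures become necessary when a protein change is to be attributed to PIEZO1. In pooled knockout MDA-MB-468 cells, Yoda1's acute calcium response disappears while the later vimentin increase is only partly reversed, so such a claim needs vimentin itself measured in knockout and control cells. Here the lysate is only material for an antibody test, and it does that job whichever target Yoda1 acts through.

1. Seed unedited cells at equal density in two sets of dishes, so that the cultures are comparable at harvest.
2. In medium with 0.5% serum, give one set the lab's working dose of Yoda1 and the other an equal amount of vehicle. The vehicle set shows the baseline vimentin level.
3. Incubate for 24 hours, the time at which the vimentin increase is seen in this line.
4. Wash with cold PBS and lyse on ice with protease inhibitors, because degradation products would make the antibody's band pattern harder to judge.
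5. Measure total protein and load equal amounts, so that a stronger band means more vimentin.
6. Probe with the established antibody and check loading. Results with Yoda1 differ between labs, so confirm that your batch is in fact rich in vimentin.
7. Probe duplicate lanes with the new antibody. Look for a band at the same position, with the same pattern between vehicle and treated samples, since agreement with the established antibody is what you are testing.
8. Freeze single-use aliquots to avoid repeated thawing. Label them "Yoda1-treated", with the dose, duration and date, so that later users know what they contain.

Leave the knockout pool in storage, and release the batch for antibody testing once the established antibody shows a clear vimentin band.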